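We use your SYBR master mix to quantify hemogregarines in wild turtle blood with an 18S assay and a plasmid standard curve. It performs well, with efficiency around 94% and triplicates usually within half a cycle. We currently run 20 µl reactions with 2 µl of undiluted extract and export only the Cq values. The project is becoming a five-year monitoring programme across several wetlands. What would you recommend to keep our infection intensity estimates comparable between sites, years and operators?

The most useful change is to report parasite 18S copies per host cell. Turtle erythrocytes are nucleated, so a single-copy host nuclear gene, run in separate wells with its own curve, corrects for blood volume and extraction yield. Check that it amplifies equally well in each turtle species, and count two copies per diploid cell.

Your efficiency is fine, so keep the 20 µl reactions and write the following into a fixed protocol:

- Standardise the sampling season, bleeding site, preservative and extraction kit, and note any lymph dilution.
- Dilute extracts to about 10 ng/µl, since undiluted blood DNA can inhibit PCR and raise SYBR background. Test a subset from each wetland at a further 1:10, expecting a shift of about 3.5 cycles.
- Run a five or six point curve on every plate, using linearised, fluorometrically quantified plasmid diluted in carrier. Store single-use aliquots at −80 °C.
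- Include blanks and high and low calibrators from pooled positive extracts, with enough aliquots for all five years. Chart these to reveal drift.
- Export raw fluorescence, melt curves and run files, and fix the baseline and threshold method. Cq alone cannot distinguish target from primer dimer or be reanalysed later.
- Set acceptance limits, such as 90 to 110% efficiency, R² of at least 0.98 and calibrators within half a cycle of their established values.
- Establish detection and quantification limits with about 20 replicates at each low concentration, and report weaker positives as detected but not quantifiable.

Mix sites across plates and operators, and run 10 to 20 archived extracts side by side whenever the reagent lot, standard, instrument or operator changes.

Sequence a few positives from each wetland annually, plus any with shifted melt peaks, because lineages can differ in primer match and 18S copy number. Keep a fixed smear from every turtle too, so you can relate copies to parasitaemia and have an independent check if a site suddenly looks different.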